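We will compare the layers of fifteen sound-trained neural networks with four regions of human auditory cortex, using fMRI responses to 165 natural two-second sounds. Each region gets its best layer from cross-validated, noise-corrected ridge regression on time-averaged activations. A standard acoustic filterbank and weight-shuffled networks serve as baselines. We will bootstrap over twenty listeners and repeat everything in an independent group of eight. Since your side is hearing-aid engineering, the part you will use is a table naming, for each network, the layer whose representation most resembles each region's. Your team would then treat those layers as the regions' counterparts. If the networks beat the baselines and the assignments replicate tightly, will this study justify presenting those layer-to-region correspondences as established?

Measurement noise and overfitting could both produce arbitrary winning layers. Cross-validation, noise correction and an independent group address these well, and tight replication would show that the choices are not peculiar to twenty listeners. It would still concern the same 165 sounds and the same scoring method.

Simple acoustics or architecture alone could also explain good predictions. Beating the filterbank and shuffled networks would show that training adds useful features. That comparison, however, does not test whether one trained layer resembles a region more than another does.

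Time averaging discards fine temporal structure, but the slow fMRI response to a two-second sound largely does too. The comparison is therefore reasonable for these responses, although it says little about the rapid processing relevant to hearing aids.

The larger difficulty is what ridge regression rewards. It can amplify useful features and ignore the rest, so it measures how easily a region's responses can be extracted from a layer. Suppose one layer contains almost exactly a region's features, while another contains those plus many unrelated ones. Both can predict well, although only the first resembles the region. With just 165 sounds, their ranking also depends on how variance is spread across features and how that interacts with the penalty. A layer with a richer, more favorable spread can win without being the closer match. Because these properties belong to the network, the same bias would recur in every bootstrap sample and in the eight new listeners. Tight replication cannot reveal it.

Even with the hoped-for results, the study would very probably not establish the correspondences, although some may be correct. The table should be presented as the best-predicting layers under this method. Before any are treated as counterparts, check that the pipeline recovers known source layers from simulated responses with realistic noise, and that the assignments agree with a measure that fits no feature weights, such as representational similarity analysis. Entries failing either check should remain unresolved.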